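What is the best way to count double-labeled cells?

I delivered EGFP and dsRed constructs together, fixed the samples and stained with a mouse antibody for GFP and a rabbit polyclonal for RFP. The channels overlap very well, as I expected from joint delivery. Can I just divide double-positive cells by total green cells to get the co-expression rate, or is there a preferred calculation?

Put an EGFP-only sample through your entire staining protocol before you divide anything. A rabbit anti-RFP can also label EGFP, making green cells double-positive whether or not they contain dsRed. Getting the overlap you expected proves little, since successful co-delivery and this artifact look alike.

Include every antibody, keep your acquisition settings, and make sure the control spans the EGFP brightness of your real samples. Run a dsRed-only sample too, to confirm that true red cells clear your threshold. If the EGFP-only cells are red-negative, your ratio is fine.

If they are red, repeat without the anti-RFP primary. Losing the signal points to that antibody, so swap it and validate the replacement. Otherwise, investigate secondary binding, bleed-through and autofluorescence.

To gauge the bias, calculate (f − c)/(1 − c), where f is your ratio and c is the fraction of EGFP-only cells scored red. This estimates true co-expression, assuming similar EGFP levels and complete dsRed detection. With c near one, you must restain.

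It is unclear how widespread this is, so your antibody may well pass.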